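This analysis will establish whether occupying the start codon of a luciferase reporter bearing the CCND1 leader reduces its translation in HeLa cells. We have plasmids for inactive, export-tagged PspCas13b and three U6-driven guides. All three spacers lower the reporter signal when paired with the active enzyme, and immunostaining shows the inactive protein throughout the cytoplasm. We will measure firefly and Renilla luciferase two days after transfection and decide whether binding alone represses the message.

The usual approach would compare these U6 guides with a control, but a negative result would be ambiguous. U6 guides remain mostly nuclear even when Cas13b is exported, so spacers that support cleavage may block translation weakly or not at all.

We will keep the protein and move the spacers into a U1 cassette, which yields capped, exported guides. In order, it will contain about 400 bp of human U1 promoter, adenosine at +1, the 30-nucleotide spacer, the direct repeat, about ten nucleotides of native U1 downstream region, and the 3′ box instead of a terminator. The entire snRNA body will be removed, including stem-loop 4 and the Sm site, which triggers nuclear re-import.

Each spacer will run under both promoters in triplicate. We will calculate repression as one minus its firefly-to-Renilla ratio divided by that of the same promoter's non-targeting control. Our conclusion about binding will rest on the U1 arm. Support for this design comes mainly from transient reporter assays, so the paired comparison will establish our own effect size.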